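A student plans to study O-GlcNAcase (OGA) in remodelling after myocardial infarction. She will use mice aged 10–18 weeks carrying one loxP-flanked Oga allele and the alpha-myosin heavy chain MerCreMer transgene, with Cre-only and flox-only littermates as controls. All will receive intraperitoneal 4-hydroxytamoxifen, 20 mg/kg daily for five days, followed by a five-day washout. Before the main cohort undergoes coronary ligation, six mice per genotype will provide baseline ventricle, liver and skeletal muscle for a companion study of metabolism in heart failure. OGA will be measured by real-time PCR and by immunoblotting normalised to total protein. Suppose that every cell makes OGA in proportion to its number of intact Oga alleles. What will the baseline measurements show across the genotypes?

We can begin by counting alleles. Cre-only mice have two working copies of Oga, and so do flox-only mice, because an unrecombined floxed allele is intact. In mice with both, 4-hydroxytamoxifen lets Cre remove one copy, so each recombined cell drops to half its normal output.

The drug reaches the whole body, so could liver and muscle lose OGA too? Deletion also needs Cre, and the alpha-myosin heavy chain promoter confines that essentially to cardiomyocytes. To lower liver OGA by even 10%, we would need recombination in cells making a fifth of it, far beyond plausible leakage. We can set that aside.

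Now we grind up the ventricle. Its endothelial cells, fibroblasts and immune cells keep both alleles, as do any myocytes that escape recombination. Could they hide the change? Myocytes are a minority by number but supply much of the RNA and protein. If, roughly, they make 60–80% of ventricular OGA and 70–90% of them recombine, we multiply those fractions by one half and get a fall of about 20–35%. That softens the reduction without removing it.

Existing protein also has to turn over. We sample about five days after the last dose and ten after the first, which is ample for the message. The protein would need a half-life of several days or more to lag substantially, so we should expect most of its fall to have occurred.

At baseline, then, we expect a partial, heart-specific reduction in the floxed, Cre-positive mice, with ventricular mRNA and protein at roughly 65–80% of control and 50% as the theoretical floor. The two control groups should match, and liver and skeletal muscle should be alike across all three genotypes. The change may look modest on an immunoblot with six mice per group, but a fall of less than half is what successful deletion predicts here.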